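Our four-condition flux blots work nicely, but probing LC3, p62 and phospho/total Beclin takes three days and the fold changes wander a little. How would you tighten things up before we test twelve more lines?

I'd switch to two-color fluorescent detection on two gels run in parallel, with no stripping. That gets you down to one overnight incubation and removes a common source of drift.

Run LC3 and p62 on a 4 to 20% gel, transfer to 0.2 µm low-fluorescence PVDF, and cut at about 30 kDa. Use the second gel for phospho and total Beclin together, with primaries from different species, blocking in BSA/TBS and putting phospho in the 800 channel. Beclin and p62 run too close together to separate by cutting. Check once that the two Beclin antibodies give the same signals together as alone. If both are rabbit, or you only have ECL, use duplicate gels.

Before scaling up, load 5, 10, 20 and 40 µg of your brightest sample and choose an amount in the linear range. Normalize LC3-II and p62 to a total protein stain imaged before cutting, and phospho-Beclin to total Beclin. Keep each line's four conditions on one gel, alongside a single-use aliquot of a large reference lysate.

Some of the wander is probably arithmetic, because dividing by a faint fed band magnifies small background errors. Report flux as LC3-II with bafilomycin minus LC3-II without it, scaled to the reference, separately for fed and starved cells. If your Beclin site is Ser90, take its starvation response from the drug-free lanes, because bafilomycin can raise that phosphorylation even in fed cells. Running the same lysates twice will tell you whether the remaining variation comes from blotting or culture.

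For the cultures, seed each line to reach 60 to 70% confluence, feed at a fixed time beforehand, and keep treatment times exact. Two hours with 100 nM bafilomycin is a reasonable start, but confirm in each line that doubling the dose adds no more LC3-II. Run three independent replicates in batches of about four lines, including your current line each time.

If that is still too much work, screen all twelve for LC3 alone and save Beclin and p62 for the interesting ones. You lose little, as p62 often barely moves during short starvation.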